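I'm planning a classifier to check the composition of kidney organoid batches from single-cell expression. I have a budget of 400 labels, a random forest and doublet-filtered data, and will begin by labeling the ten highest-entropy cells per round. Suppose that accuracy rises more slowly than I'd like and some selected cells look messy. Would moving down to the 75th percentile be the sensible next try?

That move would ask one score to do two jobs, finding informative examples and excluding bad ones. When both kinds score highly, retreating to a lower band discards them together. It also gives up the breadth that chance selection provides, so you can end up behind where no strategy would have left you.

In your organoids, the messy profiles probably share the uncertain tail with rare populations and borderline tubule cells. That account hasn't been tested, but on filtered data the 75th-percentile rule consistently trails random selection. You would risk a poorer batch check, and might conclude that active learning doesn't suit organoids.

Keep artifact removal separate from selection, because a middling percentile is no safe retreat. Review the doublet filter, inspect each round's ten highest-entropy cells, and reject suspicious ones individually. Keep labeling from the top. Also tally the types selected, since a missing type that resembles a labeled one may never look uncertain. To learn whether progress really is poor, use an annotated dataset to compare with random selection at 400 labels, scoring held-out balanced accuracy over about ten splits.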